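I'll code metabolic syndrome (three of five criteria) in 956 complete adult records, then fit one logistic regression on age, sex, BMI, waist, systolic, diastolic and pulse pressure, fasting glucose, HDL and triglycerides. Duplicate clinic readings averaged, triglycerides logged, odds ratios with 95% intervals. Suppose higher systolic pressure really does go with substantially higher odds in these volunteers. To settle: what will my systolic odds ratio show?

Let's write down the comparison that a systolic odds ratio makes. We take two people who differ by 1 mmHg in systolic pressure and match on every other predictor, including diastolic and pulse pressure. But pulse pressure is systolic minus diastolic, so once we fix those two, systolic cannot move. No such pair exists.

We can see the same thing in the coefficients. If we add any number to the systolic coefficient and subtract it from both the diastolic and pulse pressure coefficients, every fitted probability stays identical. The data therefore cannot choose among systolic odds ratios, however strong the real association. Averaging duplicate readings doesn't help, because the averages obey the same identity. Waist and BMI are a milder matter: they are correlated but can vary separately, so with 956 records we would expect wider intervals but usable estimates.

What appears on screen depends on the software. It may refuse to fit, return enormous standard errors, or drop one pressure term. If it drops pulse pressure, as R would with your ordering, we get systolic at fixed diastolic, which is sensible but comes from a reduced model. If it drops diastolic, we get the effect of raising both pressures together. If separate rounding slightly breaks the identity, we get a wildly unstable estimate driven by rounding error.

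So the model as written has no uniquely estimable systolic odds ratio. We should remove pulse pressure ourselves, keep systolic and diastolic, and report the odds ratio per 10 mmHg, examining pulse pressure in a separate model if needed. We would then expect a value above 1, provided the association survives adjustment, remembering that some of it is built in because blood pressure is one of the five diagnostic criteria.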